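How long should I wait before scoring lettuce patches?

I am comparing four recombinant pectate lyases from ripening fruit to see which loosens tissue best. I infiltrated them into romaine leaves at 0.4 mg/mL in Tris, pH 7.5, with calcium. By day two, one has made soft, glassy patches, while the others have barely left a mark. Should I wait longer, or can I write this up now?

Score at about five hours and daily for up to a week, but waiting will not fix the larger problem. Related lyases can have optima several pH units apart, so your winner may simply be the one best suited to pH 7.5.

Get a pH curve for each protein first. Use overlapping 50 mM acetate, MES, Tris and glycine buffers spanning pH 3.8 to 10, containing 0.2% polygalacturonate and 0.1 mM calcium chloride. Mix 190 µL with 10 µL of desalted enzyme and find where absorbance at 235 nm climbs fastest against a matching blank.

Then dialyze each protein at its best pH, without phosphate, which precipitates calcium. Spin, recheck activity, and readjust to 0.4 mg/mL with calcium equal throughout. Put a patch of the corresponding dialysate next to every enzyme patch so that buffer injury is not credited to the enzyme. Count softening separately from dry browning.

Direct evidence in leaves is limited and mostly visual, so repeat your Tris treatments alongside to see how much this matters in lettuce. Give the pH with every rank.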